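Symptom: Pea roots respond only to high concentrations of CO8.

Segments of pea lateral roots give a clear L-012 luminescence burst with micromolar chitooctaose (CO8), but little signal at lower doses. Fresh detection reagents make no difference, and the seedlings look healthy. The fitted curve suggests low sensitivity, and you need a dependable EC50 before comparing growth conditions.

Possible cause: The cells may be receiving less CO8 than you added. Chitinases from roots split it into less active pieces, with a half-life of roughly 10 minutes on Medicago. Extra rinses cannot stop fresh secretion. Acetazolamide slows this breakdown in Medicago, boosting the oxidative burst and making calcium responses quicker and more sensitive. The rate and benefit in pea need confirming.

Remedy: Inhibit the enzymes both before and during exposure.

1. Allow 5 mm segments to recover overnight in wells holding 200 µL water.
2. Exchange the water for fully dissolved 1 mM acetazolamide and wait 30 minutes. Treat control wells with solvent only. Keep pH and DMSO equal throughout, ideally at 0.1% DMSO.
3. Change to 200 µL of CO8 with 0.5 mM L-012 and 10 µg/mL horseradish peroxidase. Include 1 mM acetazolamide again for the inhibitor group. This is the critical addition, since pretreatment alone leaves newly released enzyme free to act.
4. Give both groups a zero dose and a series from about 0.1 nM to 10 µM, adjusted to reach both plateaus. Start recording at once and capture the entire burst, typically allowing 40 minutes.
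5. Correct each group with its own zero-dose wells. Fit response = bottom + (top − bottom)/(1 + (EC50/dose)^h), with Hill slope h and independent maxima.

Confirmation: Collect bath liquid at intervals from both groups and track CO8 by MALDI-TOF in 2,5-dihydroxybenzoic acid. Examine the stock for short oligomers too. Because acetazolamide also acts on carbonic anhydrases, test whether it alters a non-chitin response, such as that to flg22, or peroxide luminescence without tissue. Either would suggest effects beyond CO8 protection.

Interpretation: Present both EC50 values without expecting a particular shift. The inhibited value should represent the cells better, although residual cleavage keeps it an apparent value. Leave out the inhibitor if loss proves negligible or you want the natural response, degradation included.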